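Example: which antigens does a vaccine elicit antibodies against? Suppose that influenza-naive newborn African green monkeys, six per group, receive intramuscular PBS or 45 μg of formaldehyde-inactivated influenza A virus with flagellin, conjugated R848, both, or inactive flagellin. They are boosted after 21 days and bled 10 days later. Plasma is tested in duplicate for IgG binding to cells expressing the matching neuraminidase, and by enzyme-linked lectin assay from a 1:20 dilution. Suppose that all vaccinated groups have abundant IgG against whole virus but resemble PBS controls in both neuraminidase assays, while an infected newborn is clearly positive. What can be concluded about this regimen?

Let's imagine we report that this regimen elicits no detectable neuraminidase antibody, and we turn out to be wrong. Where could that have happened? The infected newborn shows that both assays can detect infant antibody, and the whole-virus IgG shows that the injections worked. We need to look at what neither control covers.

One candidate is the bleed date. Could neuraminidase antibodies simply be lagging? We are 10 days past the boost but 31 days past priming, around when a recall response should be strong. To fool us, the response would have to stay at background in four vaccinated groups, even in a binding assay that needs no inhibitory activity, and then rise substantially without more antigen. Some later maturation is possible, but a sizeable hidden response is unlikely.

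Going further back, we reach the vaccine itself. Our positive control encountered native neuraminidase made during infection, so it tells us nothing about what was in the syringe. Neuraminidase is a minor virion protein, and formaldehyde treatment or storage could damage its epitopes. Whole-virus IgG wouldn't reveal that, because haemagglutinin and internal proteins can supply the signal. R848 conjugation can't be the sole cause, since the unconjugated groups are negative too. Scarce or damaged antigen is quite plausible, but it would explain why this regimen failed without making the negative result false. It would mislead us only if we blamed the newborn immune system or the adjuvants in general.

So we can conclude that two doses of this preparation, with any of the tested adjuvants, elicit abundant antiviral IgG but no detectable neuraminidase-binding IgG, and no inhibiting antibody at 1:20, by 10 days after the boost. The infected animal shows that a newborn can make this response. To learn why the vaccine doesn't elicit it, we would next measure the amount and native folding of its neuraminidase.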